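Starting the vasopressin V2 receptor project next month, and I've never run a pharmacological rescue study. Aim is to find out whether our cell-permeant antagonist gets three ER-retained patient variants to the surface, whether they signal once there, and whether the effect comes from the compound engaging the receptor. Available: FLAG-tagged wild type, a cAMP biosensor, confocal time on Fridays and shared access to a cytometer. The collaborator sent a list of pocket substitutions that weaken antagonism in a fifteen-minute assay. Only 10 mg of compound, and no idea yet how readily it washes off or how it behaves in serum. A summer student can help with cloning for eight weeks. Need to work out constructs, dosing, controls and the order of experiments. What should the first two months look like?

I'd establish surface rescue first, then washout and signalling, and finally engagement. In weeks one and two, have the student make the three variants with an extracellular FLAG tag, plus two or three pocket substitutions in wild type. Dissolve 2 mg at 10 mM in DMSO and freeze aliquots, which is ample for plate assays. Meanwhile, measure wild-type antagonism with and without serum, and recovery after washes of 0.5, 1, 2 and 4 hours.

In weeks three and four, treat for 16 to 24 hours with 1 nM to 10 µM compound. Measure surface FLAG on live cells by cytometry and total FLAG in permeabilised samples. Include matched DMSO, empty vector, wild type and tolvaptan as a positive control. Save Fridays for ER colocalisation.

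Use weeks five and six for vasopressin concentration responses after your established washout, with forskolin controls and parallel surface staining. Flat cAMP means little unless treated wild type recovers. If washout is poor, use the lowest rescuing dose.

In the last fortnight, test the best-expressing pocket substitutions in your most rescuable variant, across three independent transfections. Run full rescue curves, because weaker antagonism at fifteen minutes can still leave enough binding overnight. A rightward shift supports engagement, while unchanged rescue at one high dose is inconclusive. An inactive analogue, if available, strengthens the case.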